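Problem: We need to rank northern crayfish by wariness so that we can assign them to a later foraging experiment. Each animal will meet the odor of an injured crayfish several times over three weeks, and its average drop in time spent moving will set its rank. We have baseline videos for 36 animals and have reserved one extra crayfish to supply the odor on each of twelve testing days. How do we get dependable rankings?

Pool the wound rinse from three donors in one session, at 100 mL each, and immediately freeze daily portions at −20°C. With a new donor every day, a crayfish could rank as wary just because it met stronger cue. Frozen rinse stays active for about a month, so one batch serves everyone and takes three donors instead of twelve. Thaw a portion daily, dilute it tenfold, and give 20 mL per 10 L of tank water within 3.5 hours. Labs report mixed success with freezing, so check against water controls throughout before trusting the ranks.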